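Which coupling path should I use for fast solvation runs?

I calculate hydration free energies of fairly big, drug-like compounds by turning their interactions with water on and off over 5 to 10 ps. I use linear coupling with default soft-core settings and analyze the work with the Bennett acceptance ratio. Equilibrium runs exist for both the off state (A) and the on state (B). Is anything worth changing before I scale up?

**Best answer:** Yes, give the coupling some feedback. A linear schedule carries on regardless of whether water has left the emerging solute, so big molecules end up evicting it late at a high cost in dissipation.

Feed your existing soft-core energies into enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Avoid the customary positive s and fixed offset, which can create barriers. You want E = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B) with α negative. The μ and σ values are each compound's end-state means and standard deviations of ΔU = U_B − U_A. Whenever stray water keeps ΔU above E, the solute pushes harder and makes room sooner.

Try α = −10 first. Near zero you get linear coupling back, while very negative values narrow the intermediate distributions too much. Keep λ linear in time, include the offset change in both directions' work, and add E(1) to your A-to-B estimate.

Support comes from just one force field, and protein–ligand binding is untested. Check in a pilot that (⟨W_forward⟩ + ⟨W_backward⟩)/2 actually falls.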